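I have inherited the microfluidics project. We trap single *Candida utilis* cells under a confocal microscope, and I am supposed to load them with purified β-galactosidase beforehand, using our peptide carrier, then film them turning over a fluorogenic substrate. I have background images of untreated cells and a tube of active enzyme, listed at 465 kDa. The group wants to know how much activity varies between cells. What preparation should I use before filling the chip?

Changing the detector doesn't change uptake. Xfect gets this enzyme into walled cells roughly as well as into spheroplasts, so digesting would just give me fragile cells to pump. Buffer and culture age deserve my attention. I'll suspend intact, early-log cells in salt-free 10 mM MES, pH 6.0, and give them an hour with 4–5 µg of enzyme, precomplexed with Xfect for 30 minutes. That may double or triple activity over the usual PBS preparation, though strain coverage is thin, so I'll check both buffers. I'll score interior fluorescence against peptide-free controls.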